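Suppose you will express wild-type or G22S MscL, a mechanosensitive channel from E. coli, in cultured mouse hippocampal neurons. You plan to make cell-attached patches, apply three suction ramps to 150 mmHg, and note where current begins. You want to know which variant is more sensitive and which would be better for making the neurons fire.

**1. Why might the average onset mislead?**

In rat cortical neurons, MscL gives partial responses, which are bursts of small currents, and full responses, which are larger, quieter and close sharply on release. Partial thresholds nearly coincide for these variants, whereas G22S gives full responses at roughly 50 mmHg less suction. Averaging the two kinds can bury that gap. Anecdotally, partial responses come first, so the opening ramp may miss it too.

**2. How should you compare sensitivity?**

Mouse hippocampal cells may behave differently, so give a few patches per variant about ten identical ramps and plot waveform and threshold by cycle. If both kinds appear, keep the later sweeps, classify them blind, and compare full thresholds with cells as replicates. Report patches without full responses, and cross-check in excised patches.

**3. Does the more sensitive variant trigger firing more easily?**

It need not. In rat cortical cells, spikes accompany only partial currents, below about 50 pA. Choose your stimulation construct by comparing partial responses and spiking directly.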